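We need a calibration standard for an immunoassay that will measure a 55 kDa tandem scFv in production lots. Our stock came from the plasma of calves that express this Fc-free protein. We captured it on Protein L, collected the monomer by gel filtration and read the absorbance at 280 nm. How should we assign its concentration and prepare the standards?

Absorbance counts every protein present. If the product supplies a fraction f of the reading, its concentration is c = fA/(εl), with extinction coefficient ε and path length l. Assuming purity therefore inflates every later result by 1/f.

Here f may be below one. Despite its reputation, Protein L can carry over bovine IgG, albumin–product complexes and a kappa-chain species of about 50 kDa that accompanies the monomer through gel filtration. Evidence is limited to one construct, so examine your stock first.

1. Measure bovine IgG by ELISA.
2. If it is present, pass the stock over Protein G in PBS at pH 7.2 and keep the flow-through. IgG binds, while an Fc-free product should pass. Check recovery and repeat the ELISA.
3. Repeat gel filtration and silver-stain about 500 ng per fraction on nonreducing 8% gels. In parallel reduced samples, kappa dimers fall to 25 kDa while product stays near 55 kDa. Blot for albumin.
4. Pool the cleanest monomer fractions, avoiding the dimer shoulder.

Then remeasure absorbance and dilute your standards. If contaminants remain, treat A/(εl) as an upper limit.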